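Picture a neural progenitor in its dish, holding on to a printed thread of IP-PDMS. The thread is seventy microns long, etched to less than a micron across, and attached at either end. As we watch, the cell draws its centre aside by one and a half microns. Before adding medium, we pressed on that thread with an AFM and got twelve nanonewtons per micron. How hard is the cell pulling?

Most of you would multiply and say eighteen nanonewtons. The answer is probably nearer three, because merely submerging this thread can make it six times softer. Warm it, wait two days, and little else happens. Could we calculate the stiffness instead? Models that leave out prestress can fall three to eight times below the wet value, so don't use them, even as corrections. Push sideways on the thread's centre under liquid, check linearity, and multiply that stiffness by the deflection. My six comes from one design, so measure yours.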